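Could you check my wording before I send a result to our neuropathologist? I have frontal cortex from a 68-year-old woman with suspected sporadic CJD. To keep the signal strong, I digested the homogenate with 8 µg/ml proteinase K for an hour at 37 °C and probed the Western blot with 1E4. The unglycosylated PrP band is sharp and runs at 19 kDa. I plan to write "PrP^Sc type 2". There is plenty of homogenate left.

Please write "type undetermined" for now, with the band size, antibody and digestion conditions. With 1E4 at 5–10 µg/ml proteinase K (PK), type 1 can run at 19 kDa, as can mostly PK-sensitive abnormal PrP. Underdigestion can make the apparent fragment smaller, so even a provisional type 2 is unjustified.

Digest equal aliquots at 0, 5, 10, 25, 50 and 100 µg/ml for one hour at 37 °C, alongside type 1, type 2 and non-CJD brain. Probe parallel blots with 1E4 and 3F4. Assign a type only where those controls read 21 kDa, 19 kDa and blank, normally at 50 µg/ml or more.

If her 19 kDa band persists there and appears with 3F4, it supports type 2. If it gives way to 21 kDa, report type 1. Suspect a mixture only if both persist. If it fades near 25 µg/ml and 3F4 shows nothing, assign neither and investigate PK-sensitive PrP^Sc by immunohistochemistry against non-CJD tissue and by PRNP sequencing.

Evidence for this shift is thin, so let your controls set the threshold.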